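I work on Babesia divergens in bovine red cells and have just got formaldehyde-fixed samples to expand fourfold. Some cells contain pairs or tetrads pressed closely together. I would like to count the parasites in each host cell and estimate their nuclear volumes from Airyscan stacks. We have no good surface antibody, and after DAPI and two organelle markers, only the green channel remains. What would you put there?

I would try DyLight 488 NHS ester with 3% BSA in the staining solution. In expanded Plasmodium falciparum samples, this reveals the erythrocyte, parasite and nuclear membranes. Excluding BSA because it consumes ester gives a protein-density image, which is less helpful for telling neighbours apart. The mechanism is unknown, and you must establish whether the effect carries over to Babesia.

Halve a gel that has been blocked, labelled with primaries and washed. Give both halves 10 µg/mL ester plus secondaries and DAPI, using 3% BSA/PBS for one and plain PBS for the other. Rock them in the dark for 2.5 hours at room temperature. Wash in PBS-Tween three times, 10 minutes each, re-expand and collect slices 0.2–0.3 µm apart, labelled by diluent.

Look for parasite edges and nuclear rims, even if that half is dimmer. If BSA produces them, count parasites manually. Then build automatically thresholded surfaces from DAPI minus NHS, verifying that the nuclei are whole and match your manual counts. Divide these DNA-based volumes by 64 to correct for fourfold expansion.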